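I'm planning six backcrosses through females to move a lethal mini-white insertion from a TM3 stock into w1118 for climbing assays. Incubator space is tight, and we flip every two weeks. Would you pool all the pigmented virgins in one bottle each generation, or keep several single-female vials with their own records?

**Best answer:** Pooling treats everything with the same label as the same thing. If the label has more than one origin, a pool conceals the difference, and its composition drifts unseen.

Your balancer could be holding two insertions together. Once they recombine in females, pigmented flies may carry either or both, and noncarriers of your allele could dilute a real climbing defect. Nobody can say from one example how often this happens, but jeb[k05644] yields orange flies with the allele and red flies without it, each insertion being homozygous lethal.

Use the vials, and make sure every shade founds one, including the palest. Compare eyes at the same age and sex each generation. After the mothers have bred, test them by PCR with one primer in the transposon and one in your gene. Choose by that product, since pale isn't always right. Continue until carriers give just one pigmented shade, then genotype once more.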